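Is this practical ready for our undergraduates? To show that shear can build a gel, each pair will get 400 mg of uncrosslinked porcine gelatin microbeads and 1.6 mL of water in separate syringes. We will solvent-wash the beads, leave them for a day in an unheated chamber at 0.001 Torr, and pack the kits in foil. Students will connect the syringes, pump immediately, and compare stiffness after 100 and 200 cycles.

Your exercise counts strokes as though the material were ready to respond from the first one. A dry ingredient needs time to wet, however, and its preparation can lengthen that time. An effect credited to the amount of mixing may then partly reflect how long the ingredient has been in liquid.

With these beads, high vacuum slows hydration and gelation even when no heat is applied. The opening strokes probably act on beads that are not yet sticky. Students would get an unduly weak first gel and overestimate how much shear gelation takes.

I would change the preparation before packing any kits. Spread the washed beads thinly somewhere ventilated for 24 hours, at atmospheric pressure, 25 °C and about 25% relative humidity. Once their mass is steady, seal them without using the chamber at all. Test a spare portion with 20 µL of water, which should sink in within about a second. If you have to use vacuum-dried stock, let the beads stand in their water for an hour before the students begin pumping.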